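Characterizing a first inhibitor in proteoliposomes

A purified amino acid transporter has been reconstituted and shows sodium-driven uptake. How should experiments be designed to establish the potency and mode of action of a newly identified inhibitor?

Measure IC50s under initial-rate conditions, then vary amino acid and sodium separately to establish the mechanism.

Start with potassium-loaded liposomes diluted into about 100 mM NaCl containing radiolabeled substrate, keeping osmolarity matched. If transport is electrogenic, clamp the voltage with valinomycin and a defined potassium gradient. Establish Km and the linear time window, subtracting uptake into protein-free liposomes. With substrate far below, near and well above Km, test ten half-log inhibitor concentrations, holding DMSO constant at 1% or less. Compare 5 and 30 minute preincubations to detect slow binding, and repeat with three independent reconstitutions.

Next, with matched preincubation, measure substrate curves spanning 0.2 to 5 times Km at zero and three inhibitor concentrations around the IC50, fitting globally for Ki. Competitive inhibition raises apparent Km, pure noncompetitive inhibition lowers Vmax, and uncompetitive inhibition lowers both. Noisy fits can hide a falling Km, so call inhibition pure noncompetitive only if IC50 also stays constant. IC50 may fall severalfold if substrate enriches a conformation the inhibitor prefers, such as the inward-facing state when its return is rate-limiting. Repeat across sodium concentrations, substituting choline, and test reversibility by dilution, since slow dissociation can mimic noncompetitive inhibition.

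Exclude gradient collapse using an unrelated sodium-coupled transporter in the same lipids. To see whether the inhibitor is itself transported, test whether it triggers transporter-dependent efflux of preloaded substrate.

If inhibition plateaus near 50%, suspect mixed transporter orientation and put the inhibitor on both sides by freeze-thaw and extrusion.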